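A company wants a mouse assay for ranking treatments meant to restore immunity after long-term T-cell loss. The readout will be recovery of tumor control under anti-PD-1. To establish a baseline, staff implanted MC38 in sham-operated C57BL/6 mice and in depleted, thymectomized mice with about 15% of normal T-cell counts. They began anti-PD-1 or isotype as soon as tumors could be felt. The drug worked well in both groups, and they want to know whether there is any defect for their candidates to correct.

**1. Does this baseline rule out a defect?**

No. The surviving T cells work and can suffice against tiny immunogenic tumors, leaving a restorative treatment little to improve. Matching starting volumes does not solve this.

**2. What should the staff try next?**

They should pilot anti-PD-1 alone against isotype in both hosts at several sizes, including 100–200 mm³. Laboratories disagree about whether such tumors respond in normal mice. A size at which shams benefit clearly more than depleted mice would provide the assay.

**3. What if larger tumors resist treatment even in shams?**

At 100–150 mm³, randomize each host to anti-PD-1 or isotype and give everyone 12 Gy locally plus cisplatin at 4 mg/kg intraperitoneally. Inject antibodies at 10 mg/kg intraperitoneally two, five and eight days later. Released antigen probably makes T-cell expansion limiting, so shams can benefit while depleted mice do not. Evidence is thin, so confirm the host × treatment × time interaction on log volume before screening. Rankings would then apply to blockade after chemoradiotherapy.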